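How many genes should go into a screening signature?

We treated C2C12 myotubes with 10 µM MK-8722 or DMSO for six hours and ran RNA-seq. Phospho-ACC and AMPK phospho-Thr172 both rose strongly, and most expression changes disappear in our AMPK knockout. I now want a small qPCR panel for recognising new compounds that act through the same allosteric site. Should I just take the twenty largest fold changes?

An expression profile records everything a dose does to the cell. At 10 µM, MK-8722 binds AMPK but can also impair respiration, raising AMP and activating AMPK indirectly. Your panel could therefore select compounds that merely stress mitochondria. The knockout cannot help, since it removes both routes.

Fix the reference treatment before ranking genes. Titrate from 0.1 to 10 µM in your myotubes, keeping the medium and six-hour exposure, with phenformin as a stress control. Blot for phospho-ACC, phospho-raptor and phospho-Thr172. Take the lowest dose that strongly phosphorylates the substrates while leaving Thr172 near baseline, probably 1 µM or less. Repeat the RNA-seq there and choose your twenty from that list.

Your strong Thr172 band is a warning, though not proof, because drug binding can also protect that site from phosphatases. The dose guidance comes from short exposures in a few cell types, without transcriptional readouts, so check oxygen consumption at your chosen dose before paying for more sequencing.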